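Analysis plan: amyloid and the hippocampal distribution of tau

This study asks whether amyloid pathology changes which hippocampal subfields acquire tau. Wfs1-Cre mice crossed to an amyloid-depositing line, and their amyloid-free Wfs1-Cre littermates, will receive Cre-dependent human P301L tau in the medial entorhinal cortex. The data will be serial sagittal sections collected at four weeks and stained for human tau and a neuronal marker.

Genotypes will be compared only within matched injection placements. The driver alone does not restrict spread to CA1. At AP −4.85 and ML +3.45 mm, DV −3.3 mm produces a CA1-selective pattern, and DV −3.7 mm produces dentate labeling with reduced CA1 signal. A pooled comparison could therefore credit amyloid with rerouting caused by the needle.

We will target DV −3.3 mm. Because this depth rule has limited support and may differ in the cross, both depths will first be tested in each genotype using a Cre-dependent reporter, Wfs1 and reelin staining, and inspection of hippocampal terminals.

An assessor masked to genotype and hippocampal signal will classify injections by center and ventral extent. Ventral cases will be reported separately.

The outcome per mouse will be CA1 minus dentate density of positive somata, sampled about 0.9 to 3.2 mm lateral. Positivity requires at least twice the signal of negative neurons in the same image. Dorsal controls should score above zero.

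One-week tissue and in situ hybridization for transgene RNA will help distinguish transfer from direct expression in Wfs1-positive CA1 neurons.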